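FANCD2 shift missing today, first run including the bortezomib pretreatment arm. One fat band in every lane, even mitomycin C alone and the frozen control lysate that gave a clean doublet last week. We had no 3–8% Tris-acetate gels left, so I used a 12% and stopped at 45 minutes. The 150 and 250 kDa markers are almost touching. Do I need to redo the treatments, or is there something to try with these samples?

You shouldn't need to redo the treatments, because the gel is almost certainly the problem. FANCD2 runs at about 155 kDa and monoubiquitin adds only about 8 kDa, so the two forms cannot separate when the 150 and 250 markers nearly touch. Your frozen control losing its doublet says the same thing.

Rerun the remaining lysates on a 3–8% Tris-acetate gel at 150 V for about 90 minutes, or pour a 6% Tris-glycine gel and allow two to three hours at 100 V. Go by the ladder, running until the 75 kDa marker is near the bottom. Load 15 to 25 µg and take short exposures, since heavy bands merge. Wet transfer overnight at 30 V in the cold works well.

Include the frozen control again, and test it alone first if your samples are scarce. Only repeat the treatments if that control resolves and mitomycin C alone still shows no shift.

Once the bands separate, expect a weak or absent upper band in the bortezomib arm. Proteasome inhibition can suppress FANCD2 monoubiquitination, probably in part by draining free ubiquitin, so that would be a real result. This may not hold for every cell line or schedule, so compare the ratio of upper to lower band in each lane, and save some lysate to check ubiquityl-H2A as a readout of that depletion.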